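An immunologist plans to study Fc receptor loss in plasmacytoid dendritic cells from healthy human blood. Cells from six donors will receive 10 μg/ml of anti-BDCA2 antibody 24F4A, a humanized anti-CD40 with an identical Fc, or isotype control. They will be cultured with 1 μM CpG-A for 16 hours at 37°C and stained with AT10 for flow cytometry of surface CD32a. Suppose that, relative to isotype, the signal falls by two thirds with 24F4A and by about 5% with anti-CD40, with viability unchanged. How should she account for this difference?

The most likely explanation is that 24F4A removes CD32a through its binding to BDCA2. Its Fab arms bind BDCA2 while its Fc engages neighbouring CD32a, and the rapid internalization of BDCA2 carries the Fc receptor in with it.

The isotype control shows that free IgG at this concentration does not account for the loss, and unchanged viability argues against cell death. Anti-CD40 tests whether the same Fc, tethered to another surface protein, is enough to do it.

That comparison would be weak if there were almost no CD40 for the antibody to bind. CD40 is low on resting plasmacytoid dendritic cells, but these cells receive 16 hours of TLR9 stimulation, which induces it, with excess antibody present throughout. Their CD32a expression is also modest. The two targets need not be equally abundant, but scarcity alone is unlikely to explain a fall of 5% against one of about 67%.

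She should therefore interpret the difference as target-dependent CD32a downmodulation, consistent with co-internalization of CD32a and antibody-bound BDCA2.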